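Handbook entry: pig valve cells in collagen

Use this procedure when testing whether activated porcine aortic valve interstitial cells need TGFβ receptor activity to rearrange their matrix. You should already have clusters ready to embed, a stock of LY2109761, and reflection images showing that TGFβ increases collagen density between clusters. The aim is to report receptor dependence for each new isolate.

1. Measure remodeling with TGFβ across threefold inhibitor steps from 0.25 to 20 µM, because the response can be U-shaped. Dermal fibroblasts are suppressed near 2 µM but stimulated through MEK–ERK at 20 µM, and valve thresholds may differ.
2. Repeat every dose without TGFβ, because signal above matched vehicle exposes drug-driven remodeling.
3. Select the lowest nontoxic dose that suppresses remodeling and SMAD without raising phospho-ERK. SMAD and viability checks alone also pass at excessive doses.
4. If high-dose gels still remodel, reduce the dose before reporting receptor independence, since the inhibitor may be responsible.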